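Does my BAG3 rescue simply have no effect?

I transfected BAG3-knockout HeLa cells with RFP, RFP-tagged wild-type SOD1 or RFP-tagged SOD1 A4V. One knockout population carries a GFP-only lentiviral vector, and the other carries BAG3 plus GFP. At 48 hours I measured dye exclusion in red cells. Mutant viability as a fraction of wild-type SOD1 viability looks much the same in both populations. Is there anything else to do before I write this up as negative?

Most people would next divide by RFP alone, but that can fail for the same reason as your present ratio. Cells with impaired protein clearance may die from wild-type SOD1 or even RFP, particularly once they carry a GFP vector. Numerator and denominator fall together, and the sick line resembles the rescued one.

Repeat with reagent-only wells for each population, adding parental and untransduced knockout cells if you can. Divide the viable fraction for **all three plasmids** by that line's reagent-only fraction. Those wells cannot take a red gate, so also check the result with matched gates, and compare their raw viabilities.

Now read the controls. Should RFP halve survival in just one line, identical mutant/RFP ratios would hide a twofold difference. Use RFP as the reference only if it scores about one everywhere. Otherwise, show all three reagent-normalised values.

Rescue of the controls suggests general protection, whereas an A4V-specific claim needs a gap from wild-type SOD1. This effect has not been widely tested, so your negative may survive the check.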